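When does starting count as finishing? I've been reading that young malaria parasites pulsed with dihydroartemisinin can show more staining for an early sexual marker without yielding more sexual forms. Possibly the drug switches on a few genes and development goes no further. Any early sign can flatter a process that stalls.

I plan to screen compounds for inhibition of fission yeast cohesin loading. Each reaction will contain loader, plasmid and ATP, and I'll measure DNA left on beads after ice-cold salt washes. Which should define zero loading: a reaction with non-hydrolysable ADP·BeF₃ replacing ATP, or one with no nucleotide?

I too would be scoring a sign of progress where a late step is blocked, and stalled material can keep that sign. Retained plasmid is my stain, and entry into cohesin's ring is my sexual form. Before hydrolysis, cohesin and loader already encircle DNA in a separate channel. The analog would therefore set my zero too high, and compounds that stall hydrolysis could look inactive.

I'll use no nucleotide as background, but I must change the washes too. The intermediate survives cold salt and releases linearized DNA, just like loaded cohesin. After washing, I'll incubate the beads in nucleotide-free 500–750 mM NaCl at 32°C for 60 minutes, which removes the intermediate. Before screening, I'll confirm that the analog signal falls toward background while the ATP signal largely stays.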